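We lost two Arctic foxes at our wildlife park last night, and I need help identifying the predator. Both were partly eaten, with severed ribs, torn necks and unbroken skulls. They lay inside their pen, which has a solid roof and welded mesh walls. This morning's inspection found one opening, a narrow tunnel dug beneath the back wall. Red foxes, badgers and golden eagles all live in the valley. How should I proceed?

Treat this as a routine investigation of a mammal attack. Where foxes die under open sky, an eagle kill can be missed because the wounds get eaten, and feathers in the mouth may be all that reveals it. Your animals were under a solid roof, and the only entrance was a narrow tunnel, so an eagle could not have reached them.

First, photograph and measure any prints around the tunnel, and collect hair caught on the bottom of the mesh. Swab the wound margins for predator DNA before handling the bodies further, changing gloves between animals.

Then skin the heads and necks and look for paired canine punctures with crushing. Bleeding around a bite shows that the fox was alive when it was bitten, whereas tooth marks on the ribs show only feeding. Measure the canine spacing and compare it with your local carnivores and any surviving penmates. Name a species where the bites, tracks and DNA agree.

Meanwhile, block the tunnel, bury a mesh apron and put a camera on that wall.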